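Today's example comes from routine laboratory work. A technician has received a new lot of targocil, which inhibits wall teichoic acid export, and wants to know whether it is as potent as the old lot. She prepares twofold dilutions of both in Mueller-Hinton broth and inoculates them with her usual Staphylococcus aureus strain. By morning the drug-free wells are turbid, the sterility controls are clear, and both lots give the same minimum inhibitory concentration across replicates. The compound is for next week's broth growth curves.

Does she need to extract the polymer first? That becomes necessary when cells sit in serum without dividing. There, growth cannot report drug activity, and targocil can leave teichoic acid elevated far above its broth inhibitory concentration, so you would compare first-step inhibitors and measure the polymer directly.

Her cells, however, are multiplying in broth, and growth inhibition in broth is exactly what she wants to know about. The ordinary reading holds. She should record the lots as equivalent within the assay's twofold resolution and go ahead with her growth curves.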